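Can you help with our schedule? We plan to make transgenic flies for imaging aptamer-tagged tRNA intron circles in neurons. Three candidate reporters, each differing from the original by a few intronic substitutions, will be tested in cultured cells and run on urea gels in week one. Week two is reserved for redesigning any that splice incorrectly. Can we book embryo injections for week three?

Your timetable lets band position decide whether an edited RNA ring is the right size. Rings may remain partly structured in a denaturing gel, so position is an uncertain guide. A sound candidate could look oversized in week one and cost you a needless redesign in week two.

A few substitutions can retard a circle of this kind even though the junction stays the same, and paired bands need not mean two junctions. Folding or modification probably accounts for it, though we don't know how common it is.

Start reverse transcription and divergent PCR alongside the gels, including the original reporter. Give week two to sequencing junctions, with several clones for doublets, and aligning them to each precursor. Book week three provisionally, and send a candidate back for faulty cleavage only if its sequence shows moved boundaries.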